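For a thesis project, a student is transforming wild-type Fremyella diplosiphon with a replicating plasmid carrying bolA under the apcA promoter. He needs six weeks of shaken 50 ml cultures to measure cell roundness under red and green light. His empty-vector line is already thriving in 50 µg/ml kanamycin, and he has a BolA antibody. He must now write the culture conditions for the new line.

**1. What would most people try first, and why does it fail?**

They would reuse 50 µg/ml, perhaps retreating to 10. Both are likely to destroy the culture, whose limit is more than tenfold below the control's dose. The presumed explanation is that strong selection favors plasmid-rich cells, which make lethal amounts of BolA.

**2. What should he write instead?**

He should specify 3.5 µg/ml as the probable maximum, with a spare culture near 2 µg/ml. Plate doses are not established, so he should include some low ones. The control belongs at the same liquid dose, and his antibody should confirm overexpression. If plasmid-free cells survive that dose, he should work with early passages and verify the plasmid frequently.

**3. If a flask grew at 14 µg/ml, could he adopt that dose?**

He could not on that evidence. Temporary growth is possible at about four times the sustainable concentration. He must subculture several times, pelleting a sample each time, and accept only a dose at which growth continues without the blue or pink supernatant that marks lysis.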